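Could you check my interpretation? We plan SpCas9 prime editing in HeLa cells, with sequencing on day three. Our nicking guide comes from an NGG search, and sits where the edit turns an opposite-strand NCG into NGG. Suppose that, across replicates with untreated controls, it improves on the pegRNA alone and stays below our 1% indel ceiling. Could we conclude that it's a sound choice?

Your shortlist came through an all-or-nothing filter, so I first asked what it might have hidden. Such filters hurt when the best option lacks the required feature. In prime editing, searching only NGG can miss an edit-specific guide at a weak NAG PAM, leaving you with one that also nicks unedited DNA and makes more indels.

But your edit creates the guide's PAM, and the starting NCG is a very poor substrate for SpCas9. Your guide should therefore nick mostly after editing. That is already the favoured kind of PE3b design, and NGG is preferred over NAG when selectivity is comparable.

So yes. The gain over the pegRNA alone would show that the guide is active, and the indel count that it is clean enough. Adopt it and proceed without widening the search.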